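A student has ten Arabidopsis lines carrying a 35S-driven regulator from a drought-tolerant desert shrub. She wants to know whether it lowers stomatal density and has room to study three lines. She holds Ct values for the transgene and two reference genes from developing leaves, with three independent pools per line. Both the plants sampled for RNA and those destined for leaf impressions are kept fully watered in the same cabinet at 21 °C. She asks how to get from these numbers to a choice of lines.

Choose the three lines with the lowest mean ΔCt in the existing data. The reason follows from how a Ct value arises.

1. Transcript abundance reflects production and decay. At steady state it equals s/k, where s is the transcription rate and k is the decay constant. A 35S promoter usually makes s large, but it does not fix either quantity across environments.

2. Efficient PCR roughly doubles its product each cycle, so the starting amount is proportional to 2^−Ct. One cycle fewer means about twice as much template.

3. Samples differ in RNA input. Dividing by the reference signal cancels this, giving relative expression proportional to 2^−ΔCt, where ΔCt = Ct(transgene) − mean Ct(references).

4. That value describes the conditions at harvest. An imposed stress could lower s or raise k, depleting the transcript and hiding a real benefit. How often it does so is not established. A tolerance assay therefore calls for measuring treated and control plants and ranking on the treated ones. The ratio of the two expression levels, 2^−(ΔCt treated − ΔCt control), gives the share retained.

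5. Here, the leaves used for RNA and those used for counting both develop on fully watered plants in one cabinet. No treatment separates the measurement from the phenotype, and the donor's desert habitat imposes no stress on the Arabidopsis. The ordinary ranking applies, with no need for a drought series.

6. She should therefore calculate ΔCt for each pool, average the three pools for each line, and sort from lowest to highest. Lines separated by less than the replicate variation can be treated as tied.

7. She can then grow the top three with wild type in randomized positions and count stomata on matching regions of equivalent mature leaves, treating each plant as a replicate. A reduction shared by independent lines would point to the gene, since they are unlikely to share an insertion effect.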